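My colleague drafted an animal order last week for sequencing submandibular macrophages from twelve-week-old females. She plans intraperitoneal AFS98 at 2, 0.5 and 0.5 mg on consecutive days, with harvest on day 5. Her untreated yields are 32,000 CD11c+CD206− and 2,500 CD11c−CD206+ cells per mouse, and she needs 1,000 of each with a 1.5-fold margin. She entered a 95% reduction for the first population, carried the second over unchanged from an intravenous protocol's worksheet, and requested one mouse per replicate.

The unchanged CD206+ entry is the weak point of this order. She is right to treat the populations separately, since a shared developmental need for CSF1R does not make them equally sensitive to a short course. However, sparing does not reliably transfer between protocols. It can occur with 0.25 mg intravenously for three days, whereas her schedule can markedly reduce both populations. Experience is mixed across labs, and dose, route, sex, timing and gating remain untested explanations.

She should provisionally enter 0.05 retention for both. That predicts 1,600 CD11c+ cells and 125 CD206+ cells per mouse. Dividing her target of 1,500 by each and rounding up gives one and twelve mice, so her request could be twelvefold too small.

Next she should give a few matched females her exact schedule or isotype, obtain absolute counts of each population per gland, and confirm losses on F4/80 and CD206 sections. The measured retentions then replace 0.05, and the larger mouse requirement goes on the order. Until then, she should not describe the treatment as selective.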